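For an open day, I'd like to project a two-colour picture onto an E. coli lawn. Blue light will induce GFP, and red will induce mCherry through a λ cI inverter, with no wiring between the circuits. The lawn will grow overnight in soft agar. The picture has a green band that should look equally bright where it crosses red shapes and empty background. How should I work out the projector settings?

Best answer: Think about what the cells contain in the areas you leave unlit. With an inverting switch, a blank area stays blank because its cells keep making a repressor. Your image therefore has an invisible negative, and if the repressor affects anything else, that negative can show through in another colour.

Here cI will be plentiful everywhere outside the red shapes. A uniform blue dose may give a band that is dimmer over the background and brighter across the shapes. If you boosted blue in the overlaps to allow for the cost of two proteins, you would make that worse.

While its cI is high and its own output is off, an inverter can reduce expression from a second circuit that has no intended cI target. The mechanism isn't known, and neither is the size of the effect on a lawn, so print a test chart first.

Project rows of increasing red against columns of increasing blue, starting both at zero, and mark the low-red rows as high in cI. Image GFP through its own filter, subtract background, and check that growth is even. Print the same chart on a strain with the red sensor but no inverter. If green brightens with red only on the first lawn, the inverter is implicated. You can then choose separate blue doses for background and overlap from the chart, or use the inverter-free strain with a negative of your red image, accepting a dimmer red.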